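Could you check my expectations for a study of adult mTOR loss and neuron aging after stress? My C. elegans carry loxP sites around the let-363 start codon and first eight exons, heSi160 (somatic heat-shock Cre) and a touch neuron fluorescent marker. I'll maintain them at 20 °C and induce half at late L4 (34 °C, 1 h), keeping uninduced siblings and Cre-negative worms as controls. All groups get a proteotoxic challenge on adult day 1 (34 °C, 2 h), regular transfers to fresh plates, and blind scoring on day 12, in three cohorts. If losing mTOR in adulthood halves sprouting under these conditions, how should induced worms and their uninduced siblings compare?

Your comparison depends on the uninduced siblings keeping let-363 intact. One threat is promoter leak at 20 °C, but it would have to delete both copies in a substantial share of the relevant cells. Basal activity is generally low, so I'd expect occasional mosaicism at most.

The challenge is much more serious. Heat-shock Cre works as a switch in animals that otherwise stay cool, and a heat challenge assumes animals in which heat is only a stress. Your worms meet neither condition. The uninduced siblings carry both heSi160 and the floxed allele, and on day 1 they receive the induction temperature for twice the induction time. The heat-shock response does weaken as reproduction begins, but it would have to be almost abolished to protect them, since a modest pulse of Cre excises permanently. Both groups will probably lose mTOR, about a day apart, with eleven days left before scoring.

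I'd therefore expect similar sprouting in induced and uninduced worms, both at roughly half the Cre-negative level, with a small gap if the later excision is less complete. That would not mean mTOR has no effect. Use identically heated Cre-negative floxed worms as your main comparison, or switch to a non-thermal challenge verified not to activate Cre. PCR for excision in uninduced siblings before and after the challenge will check both concerns.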